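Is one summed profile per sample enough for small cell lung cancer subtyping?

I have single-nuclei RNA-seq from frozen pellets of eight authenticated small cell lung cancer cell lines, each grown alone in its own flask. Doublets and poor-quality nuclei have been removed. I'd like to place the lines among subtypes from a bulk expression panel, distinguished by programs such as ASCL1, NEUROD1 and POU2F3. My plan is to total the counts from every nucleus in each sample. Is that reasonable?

Yes, go ahead. Totaling everything becomes risky with tumor tissue, where immune, stromal and adjacent normal nuclei turn up in proportions that may not match their contribution to bulk RNA. They can make a sample resemble references with similar normal cells, which is why a neoplastic-only total is a sensible default for biopsies.

Your samples are cancer lines grown alone. They have no normal population to remove, so an extra selection step could only discard useful nuclei.

Add the raw counts per line and quantile-normalize to the panel's log-scale distribution. Account for the platform difference between nuclei and whole cells, but avoid integrating by line, which could remove the differences you want to classify. Use the genes that defined the panel's subtypes, center them consistently, and assign each line from its labeled neighbors.

Reports on matching nuclear profiles to bulk classes are mixed, so confirm that each call agrees with the expected transcription factor program. If public bulk profiles exist for your lines, check that each lands near its own counterpart.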